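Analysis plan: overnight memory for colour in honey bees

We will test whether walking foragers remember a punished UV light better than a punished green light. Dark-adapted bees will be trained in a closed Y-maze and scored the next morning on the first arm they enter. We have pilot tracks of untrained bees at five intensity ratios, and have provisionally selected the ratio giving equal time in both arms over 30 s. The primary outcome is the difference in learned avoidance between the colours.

Set the intensity ratio from first entries, and measure avoidance against exposed controls. The provisional ratio balances time, which the memory test does not score.

Ignoring switching, time in an arm is the fraction of bees entering multiplied by their mean stay. UV tends to hold bees longer, so equalising time dims it until fewer enter. Expect perhaps only a third to take UV first without training. Against a 50:50 baseline, this would look like memory for punished UV and would conceal memory for punished green.

The work will proceed in this order.

1. We will fix the readout as first entry within 30 s.
2. We will show each light alone and record the fraction of entrants that leave. A difference warns that entry and time will balance at different settings.
3. From the pilot tracks, we will fit the fraction entering UV first against log intensity ratio and select the ratio giving 0.5. We will also fit (tUV − tG)/(tUV + tG), where t is time in each arm, to see how far away its zero lies.
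4. Fresh bees must give a 95% confidence interval for first entry within 0.40 to 0.60. Separately, we will plot the fraction in each arm every second, looking for curves that diverge and then cross.
5. If the balance points differ, we will keep the entry match, since further tuning would probably exchange one bias for another.
6. Controls will receive each group's light exposures and overnight delay without punishment, because exposure alone can reduce preference. Avoidance will be the fraction of controls entering the relevant colour first minus the fraction of trained bees doing so. We will report the difference in avoidance between colours with its confidence interval.

The explanation based on longer stays is unproven, and matching on entry is untested. It should leave excess time in UV, which step 4 will check.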